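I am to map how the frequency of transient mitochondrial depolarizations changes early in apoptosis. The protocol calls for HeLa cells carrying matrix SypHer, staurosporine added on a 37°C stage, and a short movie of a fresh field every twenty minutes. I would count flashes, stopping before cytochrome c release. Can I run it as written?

I would be assuming that each event stays equally visible throughout treatment. But a treatment can interfere with whatever makes the signal, and that gets misread as a change in the thing studied. DNA packaging assays have this trouble when a polymer dims the dye itself and gets credit for keeping it out of the DNA.

What makes my signal? The voltage drops, the matrix turns alkaline, and SypHer brightens. Apoptotic stress can weaken the pH response even before cytochrome c escapes, so stopping early doesn't protect me. More than half the depolarizations might become invisible, flattening a steep increase into a gentle one. Published experience is inconsistent, which means finding out in our cells.

So I'll amend the protocol. Every dish gets 4 nM TMRM to report voltage, imaged together with SypHer at one frame per second or better. I'll pick out abrupt, reversible TMRM losses, counting each synchronous region once, and only then ask whether SypHer rose within a frame of onset. Untreated cells should flash about nine times in ten or more. I'll plot two curves against time: depolarizations per cell per minute, and the share of them that flash.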